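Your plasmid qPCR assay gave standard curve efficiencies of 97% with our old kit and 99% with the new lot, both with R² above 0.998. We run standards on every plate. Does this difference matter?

No, that difference doesn't matter. Both efficiencies are well within the usual 90 to 110% range, the linearity is excellent, and two percentage points is ordinary variation between runs. Because you run standards on every plate, each plate's curve already accounts for its efficiency. Note the lot change in your records and carry on.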